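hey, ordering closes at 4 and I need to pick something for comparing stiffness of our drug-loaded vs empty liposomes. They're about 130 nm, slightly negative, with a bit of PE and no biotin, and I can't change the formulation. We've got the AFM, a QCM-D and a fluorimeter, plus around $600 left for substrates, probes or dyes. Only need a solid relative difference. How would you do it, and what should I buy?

I'd indent them by AFM on poly-L-lysine, which should hold slightly negative liposomes without modification. Buy poly-L-lysine solution (about $100), mica discs (about $75) and a pack of silicon nitride probes near 0.1 N/m with roughly 20 nm tips (about $300 to $400, but check prices).

1. Coat cleaved mica with 0.001 to 0.01% poly-L-lysine for 15 minutes and rinse.
2. Adsorb about 0.05 mg/mL lipid for 20 minutes, then rinse without drying. Match the buffer osmolarity to the liposome interior.
3. Image at about 100 pN, then indent each centre to around 0.5 nN and fit the initial slope over the first 10 to 15 nm.
4. Measure at least 30 per group in each of three preparations, alternating groups with the same probe. Compare similar sizes, since smaller liposomes read stiffer.

If you see flat bilayer patches, they are rupturing, so dilute the coating. If they won't stick, try a lower salt buffer made isotonic with sucrose. Failing that, borrow glutaraldehyde to anchor the PE: treat the coating with 0.2% for 30 minutes, rinse well and deposit in amine-free buffer. Anchoring may shift stiffness, so treat both groups identically and check their heights. EDC/NHS on gold isn't necessarily gentler, as partly hydrophobic monolayers can flatten vesicles more.

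Spend any remainder on Laurdan as a fallback. It reports lipid packing, so it is useful if the drug sits in the bilayer, provided the drug doesn't interfere optically. QCM-D can support the result, but coverage and drug mass confound it.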